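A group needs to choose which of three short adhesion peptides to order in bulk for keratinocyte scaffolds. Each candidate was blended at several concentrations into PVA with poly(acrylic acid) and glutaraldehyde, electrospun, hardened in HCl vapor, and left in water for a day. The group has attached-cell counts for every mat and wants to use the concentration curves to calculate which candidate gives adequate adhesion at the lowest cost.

Cells respond to the peptide remaining, which equals the amount loaded multiplied by the fraction retained. When water comes first after curing, leaching shrinks that fraction until every candidate behaves like unmodified PVA. These curves therefore cannot guide the purchase.

Higher loading does not rescue adhesion, so retention must rise. Remake the mats and make their first soak 12 hours in corrosive 1 M NaOH at room temperature. Then wash with medium until the pH matches fresh medium, and repeat the counts.

Equal retention and alkali tolerance are not guaranteed, so check each candidate before comparing costs.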